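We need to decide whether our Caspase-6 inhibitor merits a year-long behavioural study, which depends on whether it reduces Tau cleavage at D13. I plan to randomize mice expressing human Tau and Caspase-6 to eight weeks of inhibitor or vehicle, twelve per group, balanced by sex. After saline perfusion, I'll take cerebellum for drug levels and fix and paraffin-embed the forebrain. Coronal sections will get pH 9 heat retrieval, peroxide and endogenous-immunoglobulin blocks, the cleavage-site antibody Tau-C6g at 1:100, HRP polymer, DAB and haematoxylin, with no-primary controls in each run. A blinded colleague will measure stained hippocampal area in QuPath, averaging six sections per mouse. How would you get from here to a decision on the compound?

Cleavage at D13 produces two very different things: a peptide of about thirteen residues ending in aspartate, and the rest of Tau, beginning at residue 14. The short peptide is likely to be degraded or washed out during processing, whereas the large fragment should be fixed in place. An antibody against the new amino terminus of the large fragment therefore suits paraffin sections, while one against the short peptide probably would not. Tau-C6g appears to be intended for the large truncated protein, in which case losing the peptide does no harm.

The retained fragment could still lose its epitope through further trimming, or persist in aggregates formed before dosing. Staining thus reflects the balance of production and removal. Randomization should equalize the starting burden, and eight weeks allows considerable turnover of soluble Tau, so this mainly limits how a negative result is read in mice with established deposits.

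All of this assumes that the brown signal is that fragment. Would a brain with no cleaved human Tau stay blank? Perfusion, the blocks and the no-primary sections address blood, peroxidase and mouse immunoglobulin, but omitting Tau-C6g removes its unwanted binding along with its wanted binding. An antibody against a short terminal sequence, used at 1:100 on heat-retrieved tissue with polymer amplification, could well label an unrelated protein, and nothing in the plan would show it. Constant background could hide a working inhibitor, while a drug effect on that protein could launch a year of work for the wrong reason. Blinding and averaging would correct neither error, and embedding every forebrain would leave no good way to check.

I would freeze one hemisphere from each mouse and make denaturing hippocampal blots the deciding readout. A band counts only if it is Tau-sized and absent from wild-type brain and undigested recombinant Tau, with Caspase-6-digested Tau as the positive standard. I would also stain wild-type sections under the exact protocol before dosing, and disregard the histology as evidence of cleavage if they label.

A substantial fall in the specific band relative to total Tau, with adequate brain exposure, would justify the behavioural study. If vehicle mice show no band, the assay may simply be missing the fragment, and the compound's effect remains unresolved.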